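Dear student,

Until enough time has passed, slow and never look exactly alike, so a waiting period chosen for quick cases will condemn some capable ones.

Hospital laboratories look for resistant bacteria inside the clear ring around an antibiotic disk. With meropenem and certain strains that degrade it, survivors may become visible only after a second night. Reading the plate at the customary hour produces a false negative.

Biotechnologists counting bacteria that overproduce fatty acids face something similar. One strain finishes forming colonies in two days, while a close relative takes five, probably because its injured cells restart later. The remedy is to keep counting until each strain's total stops rising. Keep both in mind for your project.

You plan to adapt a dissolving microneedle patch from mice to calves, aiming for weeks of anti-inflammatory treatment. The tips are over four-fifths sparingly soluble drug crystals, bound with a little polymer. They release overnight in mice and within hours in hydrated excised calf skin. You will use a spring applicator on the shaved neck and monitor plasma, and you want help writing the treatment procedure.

It would be easy to let those convenient models supply the duration, but a slower setting would then be judged before it had finished. The calf may be your five-day strain, with tip separation in place of colony appearance. Take the patch off too soon and the dose comes with it, suggesting that cattle are unsuitable. The resemblance is only in the timing, and you can't reread one patch as you would a plate, so you will need separate wear groups.

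Such concentrated, poorly soluble tips can need days in living minipigs, even when rodents and excised skin look encouraging. Whether calves share this must be settled in live calves. Start with 24, 48 and 96 hours. Inspect and assay each removed patch, and image insertion if you can, since shallow penetration also leaves tips behind. Write into the procedure the shortest comfortable wear after which no tips remain, residual drug falls no further and plasma drug persists.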